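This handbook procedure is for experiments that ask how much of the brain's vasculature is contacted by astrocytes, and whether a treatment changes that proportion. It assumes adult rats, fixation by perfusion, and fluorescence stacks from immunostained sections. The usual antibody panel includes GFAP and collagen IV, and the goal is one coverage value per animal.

1. Plan an independent vessel label before perfusing. This matters most, because segments rich in GFAP often stain poorly for collagen IV, even in healthy rats and after pepsin. A collagen mask discards the best-covered surface, and threshold changes cannot restore long blank stretches.
2. Check that the label survives processing and traverses GFAP-dense segments. In mice, tomato lectin may reveal only about 60% of vessel area, whereas a cold-perfused fluorescent dextran–acrylamide cast can reveal nearly all and preserve GFAP. That evidence is slim and does not cover rats.
3. Compare GFAP with conventionally fixed controls. Fluorescent gelatin perfusion can reduce GFAP-positive area in mice, which could itself depress coverage.
4. Reconstruct vessels from the independent channel only. Filling holes with GFAP would tie the denominator to the measurement.
5. In pilot animals from every group, compare the collagen-negative fraction of GFAP-rich and GFAP-poor segments at matched depth and caliber. The pattern is known only qualitatively, and your antibody may behave differently.
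6. Measure the offset between the vessel label and clearly apposed processes. Use it to fix one contact distance, so that groups remain comparable.
7. For each animal, compute coverage as 100 × vessel surface within that distance of GFAP / total vessel surface.
8. Recompute using collagen-positive segments alone. The difference estimates the bias, which may be unequal between groups.
9. Cross-check with electron microscopy and immunoblots of isolated vessels, since normal-looking sections can conceal abnormal endfeet. Blotted GFAP may reflect attachment and expression as well as coverage.
10. Note collagen gaps in figure legends without calling them missing basement membrane, because their cause is unknown. If you have only the two original stains, stay qualitative or explicitly limit the result to collagen-positive segments.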